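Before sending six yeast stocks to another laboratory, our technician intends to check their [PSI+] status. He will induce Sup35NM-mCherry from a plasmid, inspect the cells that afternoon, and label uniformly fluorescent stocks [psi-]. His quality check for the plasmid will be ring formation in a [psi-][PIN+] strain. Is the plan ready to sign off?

Swap the reporter for Sup35NM-GFP. Stocks carrying [PSI+] usually fluoresce uniformly with the mCherry version, so he could ship them under the wrong label. His quality check would pass regardless, because this fusion forms new rings even though it misses existing aggregates.

The check he needs is clear foci in a known [PSI+] strain induced alongside, with diffuse signal in a [psi-][pin-] strain. Any other tag must match GFP in both. Sign off with those changes, and hold back stocks labelled from mCherry alone until they are rescored.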